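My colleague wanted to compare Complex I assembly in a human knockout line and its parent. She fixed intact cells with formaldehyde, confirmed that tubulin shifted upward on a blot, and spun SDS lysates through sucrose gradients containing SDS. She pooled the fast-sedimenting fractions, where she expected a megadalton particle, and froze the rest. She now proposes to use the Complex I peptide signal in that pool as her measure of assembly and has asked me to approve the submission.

Most people would start with the heavy pool too, reasoning that fixed complexes sediment whole. In SDS, however, only covalently joined subunits travel together, and tubulin demonstrates such joining only in the cytosol. Complex I projects into the matrix and can be largely monomeric even after 6% formaldehyde for half an hour. Her pool could therefore miss most of it in both lines.

Before submitting, she should blot the entire parental gradient for several Complex I subunits, heating aliquots to 95 °C only now that they are fractionated. An unfixed SDS lysate on a parallel gradient will mark the monomer positions. She also needs a native gradient of parental cells extracted in mild detergent.

If the complex is intact natively but her fixed subunits sit with the monomers, crosslinking was probably insufficient, and she should compare the lines natively. Stronger fixation is not a demonstrated remedy. The evidence for this weakness covers few complexes and conditions, so her own control should settle whether the pool is usable.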